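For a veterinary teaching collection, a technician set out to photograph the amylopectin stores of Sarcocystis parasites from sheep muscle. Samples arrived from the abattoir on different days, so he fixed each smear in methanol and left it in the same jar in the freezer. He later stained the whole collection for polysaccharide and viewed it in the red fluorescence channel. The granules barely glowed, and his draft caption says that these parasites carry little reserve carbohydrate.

That caption could credit the parasite with a faintness caused by the jar. In Toxoplasma cysts, fixing and holding slides in cold methanol weakens the periodic acid–Schiff signal. Alcohol is meant to keep soluble glycogen from washing out, whereas amylopectin granules already resist water. He should give new smears 30 minutes in 4% paraformaldehyde, then refrigerate them at 4 °C in phosphate-buffered saline until staining. The evidence is qualitative and may not carry over to Sarcocystis, so he should prepare one sample both ways and photograph the pair at one exposure before writing any caption.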